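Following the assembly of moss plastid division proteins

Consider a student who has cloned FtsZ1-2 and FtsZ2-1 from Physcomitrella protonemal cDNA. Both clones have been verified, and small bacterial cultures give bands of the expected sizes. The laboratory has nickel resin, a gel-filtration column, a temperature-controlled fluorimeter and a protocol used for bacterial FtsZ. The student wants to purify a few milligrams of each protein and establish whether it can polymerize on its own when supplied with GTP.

The decisive choice is pH. Conventional FtsZ buffers at pH 6.5–7.5 aggregate these proteins, and raising the salt also precipitates them. Keep them alkaline throughout, adjusting with KOH because sodium inhibits them.

Express cleavable N-terminal His₆-SUMO fusions by autoinduction at 22–25 °C, omitting the first 86 residues of FtsZ1-2 and the first 42 of FtsZ2-1. Lyse and purify in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Cleave the tag with 0.5 mM GDP present.

The best gel-filtration buffer for each isoform is uncertain. Exchange aliquots into pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl, centrifuge, and choose whichever retains more soluble protein.

Assay 7.5 µM protein at 25 °C in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. Add 5 mM GTP and expect scattering at 350 nm to rise after a lag. Since aggregates also scatter, confirm microscopically that filaments appear only with GTP. These conditions are workable, but may not reproduce rates inside chloroplasts.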